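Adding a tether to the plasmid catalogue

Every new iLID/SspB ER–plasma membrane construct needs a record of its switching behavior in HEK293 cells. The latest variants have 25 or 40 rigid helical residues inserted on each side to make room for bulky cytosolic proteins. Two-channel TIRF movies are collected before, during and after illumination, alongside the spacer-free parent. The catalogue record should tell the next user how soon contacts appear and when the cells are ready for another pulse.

1. **Characterize each length separately.** Copying the parent's timings fails because longer rigid spacers give quicker formation, larger contacts, slower loss and a higher final level. Effective concentration wrongly suggests that the parent holds longest.
2. **List the estimated gap.** Add 0.15 nm per helical residue on both sides to the dimerizer's span, since both arms contribute.
3. **Hold expression and light constant.** Abundant tether also enlarges contacts, and brighter light speeds both phases.
4. **Measure area fraction in the plasma membrane channel.** Use top-hat filtering and Otsu thresholding, omitting pre-existing intracellular puncta. Brightness alone is confounded by gap width.
5. **Fit both phases.** Use A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and A(t) = P + (A_peak − P)exp(−k_off·t). A free plateau P captures what remains above baseline A₀. Enter each half-time, ln2/k, and the residual, (P − A₀)/(A_peak − A₀).
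6. **Extend recovery under non-activating light and note its duration.** An apparent plateau may still decline, and cells are ready again only at baseline.
7. **Mark flexible or extra-long linkers as uncharacterized.** The trend is established for only a few rigid lengths.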